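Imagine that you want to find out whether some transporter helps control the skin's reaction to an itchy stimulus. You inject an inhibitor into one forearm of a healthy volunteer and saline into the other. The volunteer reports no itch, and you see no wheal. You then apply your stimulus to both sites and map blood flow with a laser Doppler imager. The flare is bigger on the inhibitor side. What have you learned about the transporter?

Perfusion images can reveal a sizeable flare in skin that neither itches nor wheals. Just 100 µl of saline lights up about three square centimetres. Put a milligram of furosemide in that volume and you should expect about twice the area. So your bigger flare may simply be what the inhibitor injection does unaided.

To find out, give both injections with no stimulus. Scan first, then each minute for ten minutes, and measure the connected area lying more than two standard deviations above that site's baseline mean. Now you have two gaps between drug and saline for each person, one with the stimulus and one without. Subtract the second from the first. If little remains, you have not shown sensitisation, although overlapping flares make the arithmetic approximate.

Even a remainder would not identify the transporter, because the solution's pH could matter too. And please treat my numbers as provisional. The data are sparse and different labs get different answers, so try the injections alone in your own setup.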